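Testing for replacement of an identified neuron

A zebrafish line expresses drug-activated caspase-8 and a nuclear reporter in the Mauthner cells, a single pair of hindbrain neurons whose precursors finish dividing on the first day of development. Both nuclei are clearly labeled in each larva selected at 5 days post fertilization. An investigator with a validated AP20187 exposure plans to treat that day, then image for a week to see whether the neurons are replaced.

Rejecting this schedule because the larvae are young would delay a sound experiment. Waiting matters when the target is still proliferating rapidly, as acinar tissue is at this age, since immature cells may express the transgene only after washout. Mauthner cells are long past division, and both already express it, so no such reserve exists. Treat on day five as planned. Confirm that both nuclei have disappeared once debris clears, and follow the larvae alongside vehicle-treated siblings.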